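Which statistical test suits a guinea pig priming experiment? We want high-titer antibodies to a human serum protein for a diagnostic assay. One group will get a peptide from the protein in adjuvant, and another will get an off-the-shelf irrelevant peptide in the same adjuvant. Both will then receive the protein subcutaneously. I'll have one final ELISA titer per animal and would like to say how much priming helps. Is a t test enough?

A t test can tell you that those groups differ, but it cannot tell you which one moved. At least one irrelevant priming peptide lowers the later antibody response about threefold. Next to such a control, a peptide with no effect looks like a success.

That is known from one intranasal regimen in female BALB/c mice. It may or may not apply to your peptide, to guinea pigs or to injected protein, so check directly and don't borrow the number as a correction. A clean homology search won't settle it.

Add animals primed with adjuvant alone and give them exactly the same protein injections through to the last bleed. A buffer-only group will also show what the adjuvant contributes. Then run ANOVA on log titers and examine each peptide's confidence interval against adjuvant alone.

A lower control should be reported as suppression, a tight match makes it adequate for this regimen, and an inconclusive interval means more animals. Say priming helps only if your peptide beats both the irrelevant peptide and adjuvant alone, and quote the gain over adjuvant alone.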